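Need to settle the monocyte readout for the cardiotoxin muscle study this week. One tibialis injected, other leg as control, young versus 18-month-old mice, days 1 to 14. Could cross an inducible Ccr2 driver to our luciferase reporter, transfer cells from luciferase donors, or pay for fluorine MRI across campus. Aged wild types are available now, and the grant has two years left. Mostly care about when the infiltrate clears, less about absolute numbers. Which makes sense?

I'd transfer luciferase donor monocytes into the young and aged wild types. Breeding and aging the Ccr2 cross would consume the grant, and fluorine label can linger after inflammation resolves, blurring clearance. Luciferase needs living cells.

Pilot 1 to 2 million marrow monocytes IV on day 1, from strain-matched donors to limit rejection. Shave both legs and image every day or two, comparing decline from each mouse's peak. Using young donors throughout isolates the effect of host age.

The catch is that you follow one cohort, which may fade while host cells keep arriving, so confirm with flow or histology around days 3, 7 and 14. If the pilot is too dim, make timed flow the main readout. MRI is better if location and accumulation become the priority.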